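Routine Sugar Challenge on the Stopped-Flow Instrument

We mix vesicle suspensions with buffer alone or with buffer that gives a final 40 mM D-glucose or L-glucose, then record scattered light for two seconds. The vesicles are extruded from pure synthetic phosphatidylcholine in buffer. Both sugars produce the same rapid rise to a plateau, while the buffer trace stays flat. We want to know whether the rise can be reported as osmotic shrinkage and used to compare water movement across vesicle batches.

These traces arise because water crosses a lipid bilayer much faster than glucose does. Sugar added outside draws water out, the vesicles shrink, and the amount of light they scatter changes.

Matching responses to the two glucoses need more care in living systems. There, L-glucose can itself trigger a biological response to glucose, and equimolar sorbitol is needed before an effect is called osmotic. These vesicles contain only phosphatidylcholine and buffer, with no proteins, signaling or gene expression through which such a response could occur. The ordinary osmotic reading is right, and no extra sorbitol condition is needed.

1. Prepare both sugars in the buffer used for extrusion, and check their osmolality. The size of the gradient determines how far the vesicles shrink.
2. Bring the samples and instrument to one temperature, because water permeability changes with temperature.
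3. Flush the lines and record the buffer trace first. A flat trace shows that mixing and bubbles are not creating the signal.
4. Collect several shots for each sugar at the same lipid concentration, flushing between solutions. Averaging the shots reduces noise, and flushing prevents carryover.
5. Subtract the buffer trace and fit each rise with a single exponential. Inspect the residuals, since a broad range of vesicle sizes can make one rate a poor description.
6. Compare the fitted rates and amplitudes for the two sugars. They impose the same gradient and should agree, so a mismatch calls for checking the solutions.
7. Measure vesicle diameter by dynamic light scattering before comparing batches. Smaller vesicles equilibrate faster even when their membranes are equally permeable.
8. Report the response as osmotic shrinkage. Give the rate constant with its uncertainty, along with the diameter, gradient and temperature, so that others can compare batches under the same conditions.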